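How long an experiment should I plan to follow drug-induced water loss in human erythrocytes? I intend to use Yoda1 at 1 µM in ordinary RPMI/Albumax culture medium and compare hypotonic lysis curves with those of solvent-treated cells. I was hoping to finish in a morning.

Allow a full day and the following morning. Under those conditions, expect indistinguishable curves for roughly 3 hours and detectable dehydration only at around 6, so stopping at lunch risks a false negative.

Collect treated cells and same-donor solvent controls after 0.5, 3, 6 and 24 hours, looking for lysis to move toward lower tonicity. In parallel, apply the same dose in saline containing 2 mM calcium, where 30 minutes suffices, as your positive control. Evidence for the precise onset is slim, so let your first run refine the schedule.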